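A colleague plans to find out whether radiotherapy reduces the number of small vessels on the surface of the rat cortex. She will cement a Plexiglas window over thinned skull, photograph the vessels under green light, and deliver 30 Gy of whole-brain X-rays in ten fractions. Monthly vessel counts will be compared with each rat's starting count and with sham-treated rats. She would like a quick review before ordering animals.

The plan needs a test of the window first. X-rays can degrade the view through Plexiglas cemented to intact mouse skull at about this dose. The evidence is only anecdotal, and whether it carries over to thinned rat skull is unknown. If it does, fine vessels could blur out of sight and be counted as lost. Her shams would not expose the mistake, since their windows get no X-rays.

She should fit windows to a few age-matched rats and record visible clarity, reflectance and the sharpness of large vessels, with the lamp and camera settings fixed. Half should then receive the full course, and half sham treatment under the same anesthesia. She should repeat those measurements for as long as the main study will run.

If both sets stay clear, her plan can stand. If both cloud equally, the preparation needs fixing. If the irradiated set fares worse, she should irradiate first, implant afterwards, and compare counts with randomized shams of the same age and window age, while continuing to monitor clarity.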